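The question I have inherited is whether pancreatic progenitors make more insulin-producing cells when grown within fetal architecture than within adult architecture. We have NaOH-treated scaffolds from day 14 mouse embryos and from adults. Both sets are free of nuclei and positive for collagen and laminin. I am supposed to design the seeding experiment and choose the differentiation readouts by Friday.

An embryonic scaffold can keep its collagen and laminin while losing its shape. Even a little NaOH can leave a dense mass with interrupted basement membranes, probably because young matrix relies on cells to prop it open. Our stains therefore do not show that I have any fetal architecture to test.

I will make new scaffolds, securing the matrix while the cells are still whole. Treating the old ones would only set their present shape. Aldehydes would trap cytoplasm, so I want EDC, a carbodiimide that connects carboxyls with amines and apparently stays extracellular.

On dissection day, I will mix 0.96 mg/mL EDC hydrochloride (5 mM) in 0.1 M MES, pH 4.7, leaving out Tris and EDTA, and use it at once on the fresh rudiments for 5 minutes at room temperature. They then need 30 minutes of acetone, renewed at 15, and roughly 8 minutes of 10 mM NaOH, ending when they turn wholly transparent. After that they get half an hour at 37°C with about 500 U of DNase I. Each of those treatments ends with a thorough ultrapure water rinse. I will wash for three days in PBS plus penicillin and streptomycin and soak for 4 hours in medium, shaking at every stage.

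Because the structural evidence is only qualitative, I will inspect sections and whole mounts of native, crosslinked and uncrosslinked samples before seeding. I need open epithelial spaces, continuous laminin and collagen IV, and no nuclei, cytoplasm or E-cadherin.

Adults may not need EDC, but I will prepare them both ways to separate treatment from age. Effects on stiffness and progenitor differentiation are untested, and most sulfated glycosaminoglycans will be gone. Cells seeded on top mostly stay outside, so I must locate mine before crediting any insulin signal to architecture.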